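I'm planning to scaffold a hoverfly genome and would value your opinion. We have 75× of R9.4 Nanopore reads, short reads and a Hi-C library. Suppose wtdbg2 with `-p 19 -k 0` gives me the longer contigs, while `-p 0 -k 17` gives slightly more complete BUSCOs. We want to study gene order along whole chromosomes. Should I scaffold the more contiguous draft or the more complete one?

What catches my eye is that your runs differ in seed type, with homopolymer-compressed k-mers in the first and ordinary k-mers in the second. With noisy reads from one aphid, such runs can hold different genes and break at different sites. For a hoverfly that is a risk to test, but it means either choice could cost you something.

Before choosing, match up the BUSCO tables by identifier and align the two drafts. Find out whether genes unique to one are physically absent from the other, and whether either draft spans the other's contig ends. If one contributes no sequence or joins, drop it.

If both contribute, try quickmerge with your more complete draft as the query, starting with `-l` around the N50 of the more contiguous one. Polish that product and the best unmerged draft in exactly the same way, and examine duplication using BUSCO and your short-read k-mers. Inspect the new joins against the Hi-C contacts, because a false one would raise N50 and masquerade as a rearrangement.

Scaffold the merge if it keeps its lead with low duplication and sound joins. If not, scaffold whichever single draft is better after polishing.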